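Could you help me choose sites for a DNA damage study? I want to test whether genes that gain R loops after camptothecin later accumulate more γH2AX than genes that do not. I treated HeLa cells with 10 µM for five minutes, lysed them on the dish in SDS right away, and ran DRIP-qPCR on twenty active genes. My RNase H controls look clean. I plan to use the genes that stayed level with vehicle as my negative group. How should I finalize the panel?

Repeat the harvest before assigning any genes, because your negative group may contain real responders. SDS denatured Top1 while the drug held it on cleaved DNA. The nicks left behind appear to destabilize nearby hybrids during extraction, erasing brief gains and shrinking durable ones. Vehicle samples are mostly spared, and RNase H only establishes that the surviving signal is hybrid.

1. End the pulse with a PBS rinse, then allow 15 minutes in warm drug-free medium at 37°C so Top1 can reseal. This is the decisive change, and vehicle dishes get it too.
2. Scrape into SDS/proteinase K at room temperature. Include immediately lysed dishes for comparison, since the interval has only narrow support.
3. Add a hybrid spike-in before the pull-down, normalize percent input to it, and classify genes by their post-recovery treated-to-vehicle ratios.
4. Confirm your choices by R-ChIP with inactive RNase H1, crosslinking at the end of the pulse, because hybrids can change during recovery.

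Use a gene as a negative for the γH2AX comparison only if both assays show no gain.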